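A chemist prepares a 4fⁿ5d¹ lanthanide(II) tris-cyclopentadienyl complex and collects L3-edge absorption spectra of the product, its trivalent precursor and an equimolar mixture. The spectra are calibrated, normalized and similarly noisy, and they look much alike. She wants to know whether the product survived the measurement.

**Does the resemblance mean that it oxidized?**

No. Adding a diffuse 5d electron usually lowers the main peak by just 0.2–1 eV, so intact product resembles its precursor.

**What should she examine instead?**

She should plot second derivatives, gridded and smoothed alike, and locate the precursor's additional minimum 2–3 eV below the absorption maximum. It marks a shoulder that reduction removes.

**Which outcome supports survival?**

The minimum should be clear in the precursor, weaker in the mixture and missing from the product. The mixture shows that substantial oxidation would be visible, although traces could still escape notice.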